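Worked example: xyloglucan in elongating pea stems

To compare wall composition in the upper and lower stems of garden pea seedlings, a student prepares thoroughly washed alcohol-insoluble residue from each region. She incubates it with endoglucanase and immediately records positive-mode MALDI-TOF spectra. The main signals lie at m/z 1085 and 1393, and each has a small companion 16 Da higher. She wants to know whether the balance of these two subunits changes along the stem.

Add each companion's area to that of its main peak, treating them as potassium and sodium adducts of one sugar. A 16 Da spacing calls for an oxidation check when free oligosaccharides come from germinating seeds deficient in α-xylosidase. This student's fragments were freshly cut from washed wall polymer, with the soluble pool already removed, so the ordinary potassium assignment is reasonable.

She should divide the combined area for the heavier subunit by that for the lighter one, then compare this signal ratio between regions across replicate digests. Her MALDI spectra are enough for that purpose.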